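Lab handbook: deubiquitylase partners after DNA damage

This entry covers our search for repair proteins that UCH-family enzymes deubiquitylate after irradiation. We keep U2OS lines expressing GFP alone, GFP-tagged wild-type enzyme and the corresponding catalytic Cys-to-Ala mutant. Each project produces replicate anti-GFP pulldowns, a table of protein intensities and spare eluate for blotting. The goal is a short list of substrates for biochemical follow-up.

1. Score wild type against GFP as a search in its own right, starting at twofold enrichment and 5% FDR. Keep hits even when the mutant lacks them, because the mutant can lose substrates, probably through free ubiquitin filling its active site.

2. Score the mutant against GFP and add those hits, since it may catch partners that wild type releases quickly.

3. Probe spare eluate for ubiquitin, including 8–17 kDa. Strong mutant-only bands there suggest an occupied site, and a high smear suggests trapping. Check every enzyme, because blockage has been inferred from just one.

4. Annotate hits with log2(mutant/wild type), corrected for bait abundance. Never require a positive value, as that discards wild-type-only binders. Pursue those first when the site looks occupied.

5. Verify binding by reciprocal and endogenous immunoprecipitation. Include ethidium bromide, because DNA can bridge repair proteins.

6. Purify the candidate from irradiated cells, wash with 1 M NaCl, add recombinant enzyme or tag alone, and blot for ubiquitin. Binding by itself does not show catalysis.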